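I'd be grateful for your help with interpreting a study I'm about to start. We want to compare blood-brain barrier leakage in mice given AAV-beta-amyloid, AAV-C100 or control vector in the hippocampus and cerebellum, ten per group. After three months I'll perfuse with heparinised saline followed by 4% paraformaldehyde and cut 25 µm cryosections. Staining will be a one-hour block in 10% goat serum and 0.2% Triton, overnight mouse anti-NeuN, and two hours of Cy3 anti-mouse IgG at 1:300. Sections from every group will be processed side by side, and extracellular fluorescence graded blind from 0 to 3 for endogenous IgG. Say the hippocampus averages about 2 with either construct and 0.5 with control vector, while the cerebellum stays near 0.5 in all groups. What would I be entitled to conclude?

I'll follow the IgG from the blood. Where the barrier leaks, it enters the tissue. Saline then flushes the vessels but removes little of what has escaped, and paraformaldehyde fixes that in place. Goat serum shouldn't mask it, and the Cy3 anti-mouse antibody will bind it. Poor perfusion could leave IgG behind, but that would outline vessels, and would be unlikely to single out the hippocampus in two groups.

The secondary also binds the mouse anti-NeuN, so I have two sources in one channel. Could that produce the difference? NeuN sits in neuronal nuclei and cell bodies, whereas you are grading extracellular signal, and every group receives the same primary. To raise the score from 0.5 to 2, the constructs would have to spread a great deal of NeuN through the neuropil. Injured neurons more usually lose NeuN staining, so I think that unlikely. The overlap does obscure IgG within neurons and in densely packed layers, especially the cerebellar granule layer. An adjacent section without primary would confirm the source easily.

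I also wonder about what the final grade represents. It reflects IgG entry, retention and clearance over time. Binding to amyloid or microglia could enhance retention, but a diffuse increase this clear is most simply explained by greater entry. The control vector accounts for the needle wound and vector exposure.

I would conclude that both constructs cause hippocampal IgG accumulation relative to control vector, consistent with increased blood-brain barrier leakage, with no detectable increase in the cerebellum. The grades don't mean fourfold greater permeability, date the leak, or show that C100 acts through beta-amyloid. I would call the cerebellum more resistant only after confirming comparable construct expression there.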